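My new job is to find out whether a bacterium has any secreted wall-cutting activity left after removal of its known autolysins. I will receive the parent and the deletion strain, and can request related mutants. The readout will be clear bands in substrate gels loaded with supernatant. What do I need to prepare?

The substrate matters most. I would naturally reach for parental walls, but in *E. faecalis* JH2-2 those miss AtlE, which gives a band on autoclaved cells of a poorly cross-linked mutant. Perhaps a loose wall needs fewer cuts to clear. Whole-cell preparation and longer renaturation could also account for it. The success is specific to AtlE so far as I can rely on it, so here it is something to try.

First, I'll request a poorly cross-linked mutant, preferably in my strain's background. The JH2-2 version is Δ*ponA* Δ*pbpF* Δ*pbpZ*.

Second, I'll grow it and the parent to an OD600 of about 0.3. In suspension, AtlE and AtlA digest unstripped walls better from growing cells than from stationary ones.

Third, I'll autoclave both, strip half of each with 1 M HCl, and wash everything. Stripping helps some enzymes in suspension but eliminates digestion by AtlE. Neither that effect nor the growth-phase effect is established in gels, so I want both versions.

Fourth, I'll cast four gels with equal amounts of cells. Each gets 20 µL of the same overnight supernatant, a known hydrolase and a negative control.

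Fifth, after electrophoresis I'll renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Later comparisons of band strength between samples get 36 hours, but this substrate comparison gets the full 72.

Then I'll compare like with like. A reproducibly clearer band on mutant cells means they offer something beyond preparation, without proving that cross-linking is why. Equal bands mean I can carry on with autoclaved parental cells.

If a band appears, I'll confirm its identity by deleting and complementing the candidate gene. Four blanks won't prove absence, so in that case I'll move to a suspension assay.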